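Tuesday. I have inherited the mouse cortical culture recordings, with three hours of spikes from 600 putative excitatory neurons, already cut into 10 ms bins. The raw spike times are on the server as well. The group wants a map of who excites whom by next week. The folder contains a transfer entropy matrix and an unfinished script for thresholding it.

What would a large entry actually tell me? It says the source helps predict the target, but the prediction could be silence. Even among excitatory cells, many leading pairs may be anticorrelated and mostly unwired. Conditioning on the target's past doesn't prevent that.

So I need signs. I'll binarize, count source-now and target-next states, and compute n11·n00 − n10·n01, with 1 for firing. Then I'll plot score against lagged correlation, note how much of the tail is negative, and retain positive pairs. If much is negative, I could get several times more edges at the same precision. Background removal should buy less, so it comes afterwards. I mustn't label the rejects inhibitory, since missing excitation can look similar.

Before deleting anything, I'll inspect the raw times, because a mismatched lag can turn a true synapse negative. If timing is tight and delays differ, I'll scan in 1 ms bins and use the sign at each cross-correlation peak. That pairing is unvalidated, so I'll test it, and my threshold, on simulated wiring.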